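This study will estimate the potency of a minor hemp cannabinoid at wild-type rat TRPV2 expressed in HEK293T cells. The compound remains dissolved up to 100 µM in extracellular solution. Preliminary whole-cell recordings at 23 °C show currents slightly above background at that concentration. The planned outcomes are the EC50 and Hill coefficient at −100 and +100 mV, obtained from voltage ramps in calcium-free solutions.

Only cells that were both heat-primed and recorded warm will be analyzed. Priming alone increases amplitude, but room-temperature responses can remain unfinished after minutes, which biases the curve.

One cell per coverslip will be held at −70 mV and heated once, without agonist, to about 60 °C at 5 °C/s. Steep activation near 55 °C will confirm the heat response. The perfusate will then remain at 42 °C for the baseline and for 10, 30, 60 and 100 µM, with extra concentrations where pilot responses change fastest. Each application will continue until the current is level.

Plateau currents, minus the primed 42 °C baseline, will be fitted at each voltage to I = Imax/[1 + (EC50/c)^h], where c denotes concentration and h the Hill coefficient. Identically heated vehicle and untransfected controls will be used to assess drift and leak.

Estimates will be labeled as apparent values for heat-primed channels at 42 °C, or as unresolved if the curve is still steep at 100 µM. Because support for these settings is limited, pilot traces must confirm that plateaus are reached.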